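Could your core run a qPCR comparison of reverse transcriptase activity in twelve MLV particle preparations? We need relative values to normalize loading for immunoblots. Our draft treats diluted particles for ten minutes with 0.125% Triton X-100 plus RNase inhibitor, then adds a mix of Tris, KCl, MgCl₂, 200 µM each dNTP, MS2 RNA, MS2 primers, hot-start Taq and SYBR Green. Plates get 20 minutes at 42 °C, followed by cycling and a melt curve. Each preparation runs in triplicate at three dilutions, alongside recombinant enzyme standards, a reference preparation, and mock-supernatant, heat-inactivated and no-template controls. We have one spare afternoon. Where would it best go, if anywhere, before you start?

Triton at 0.125% is about 2 mM, roughly eight times its critical micelle concentration, and diluted particles contribute very little lipid. Detergent is therefore in excess, and ten minutes is ample for opening the envelopes. Adding the reaction mix lowers its concentration further, and both reverse transcriptase and Taq tolerate nonionic detergent at such levels.

For the signal to track particle amount, the viral enzyme must be limiting. A 20 µL reaction at 200 µM holds 4 nmol of each nucleotide, whereas even a billion cDNAs of 100 bases consume less than a picomole in total. Customary MS2 inputs supply tens of billions of templates or more, far above the enzyme count in a diluted sample. An unusually concentrated or inhibitory preparation would show compressed spacing across its three dilutions, against the roughly 3.3 cycles expected per tenfold step.

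MLV reverse transcriptase prefers manganese on some synthetic templates, but it routinely copies natural RNA in magnesium at 42 °C. At even a few nucleotides per second, a short amplicon takes about a minute, well within the twenty allowed. Any shortfall from the maximum rate is shared by all twelve preparations and cancels in their ratios. Hot-start Taq stays largely inactive during this step, and its own weak ability to copy RNA would appear in the heat-inactivated wells.

The remaining backgrounds are also measured within the run. Mock supernatant reports activity from cells and medium, while the no-template wells and melt curve expose contamination and primer dimers. RNase is countered by the inhibitor and by dilution. Replicate scatter of 0.2 cycles would correspond to about 15% in activity, comparable to the precision of an immunoblot and smaller after averaging.

The samples occupy 108 wells, so they fit with controls on one 384-well plate or on two 96-well plates linked by the reference preparation. A pilot would only repeat what those wells already test. The spare afternoon is not needed, and the comparison can run as drafted.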